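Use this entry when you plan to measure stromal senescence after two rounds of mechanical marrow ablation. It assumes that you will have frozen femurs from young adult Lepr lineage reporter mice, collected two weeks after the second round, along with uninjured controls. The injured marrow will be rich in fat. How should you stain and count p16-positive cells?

1. Co-stain p16 with perilipin and LepR, because adipocytes keep the reporter of their stromal precursors.
2. Tally perilipin-positive adipocytes apart from perilipin-negative, LepR-positive stroma. Adipocytes can hold most of the signal here, so a combined tally can mimic stromal senescence.
3. Repeat the comparison with controls after excluding adipocytes, to see whether the increase depends on them.
4. Record an increase that vanishes as adipocyte-associated. Since p16 alone is insufficient, record stromal senescence only when the increase remains in stroma and an arrest or DNA damage marker supports it.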